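Dear colleague,

When does passing a test mean very little? Think of choosing a gel to hold blood vessel cells around a brain organoid. Dilute gel looks best on a motionless plate, where the cells form good networks. Yet droplets made from it come apart on the shaker, a hardship that the plate never imposed.

Or think of the fungus Cryptococcus, which can shrug off an inhibitor of fatty acid synthesis in ordinary air. At the carbon dioxide concentration of living tissue it becomes susceptible, perhaps because its membrane changes. Droplet and fungus both seem tougher than they are because part of real life has been omitted.

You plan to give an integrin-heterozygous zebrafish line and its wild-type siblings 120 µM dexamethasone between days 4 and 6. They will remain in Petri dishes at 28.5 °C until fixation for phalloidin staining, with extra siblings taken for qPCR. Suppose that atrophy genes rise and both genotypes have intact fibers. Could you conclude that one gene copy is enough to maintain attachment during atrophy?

You could say so only for resting fish. Your dish is the motionless plate, and swimming is the shaker. These larvae move so little that even poorly attached fibers probably stay put. The qPCR would show that the drug acted, but you could still be overlooking a real need for the second copy.

Dexamethasone can induce those genes without visible damage, so compare the genotypes under strain. The fungus sits in carbon dioxide throughout its test, but your challenge belongs at the very end, since warming before the drug can protect fibers. Hold awake larvae at 39 °C for an hour, then anesthetize and fix promptly. Include unheated and vehicle groups, and watch that both genotypes swim alike. Equal scores become informative once the treated wild types show mild detachment and their heated vehicle controls show almost none.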